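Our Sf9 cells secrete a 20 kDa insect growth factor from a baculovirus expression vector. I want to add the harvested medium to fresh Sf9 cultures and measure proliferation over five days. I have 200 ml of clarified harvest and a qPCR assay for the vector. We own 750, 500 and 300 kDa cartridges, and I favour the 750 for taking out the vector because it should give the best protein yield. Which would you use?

Use the most open cartridge whose permeate fails to infect Sf9 cells, trying 500 kDa first. Size alone is unreliable. About 5% of oyster herpesvirus can escape a 750 kDa module, and this twentyfold reduction may leave mortality after injection essentially unchanged. Residual baculovirus could similarly spread during your five days.

Pass a 10 ml pilot down through all three cartridges, with tenfold concentration at each, then return every fraction to its initial volume with fresh medium. From qPCR, work out log10(feed/permeate) and the copies delivered per well. Look for particles by SYBR Gold staining on 0.02 µm filters before attributing any signal to free DNA.

Base your decision on an endpoint dilution assay of the fractions, alongside harvest and medium controls. Should a permeate infect, filter again or step down. Measure growth factor recovery too, since tighter membranes may reduce it.

The 500 kDa suggestion rests on sparse oyster evidence. Assay your final batch itself, including the volume you will actually add, and state the detection limit.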